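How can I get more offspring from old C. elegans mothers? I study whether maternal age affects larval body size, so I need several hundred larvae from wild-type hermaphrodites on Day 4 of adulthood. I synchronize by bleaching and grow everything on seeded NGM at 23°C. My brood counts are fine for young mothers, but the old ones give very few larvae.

Most people would just add young males, which replaces the spent sperm. You can get more larvae by also giving the mothers a brief early dose of FUdR, despite its reputation as a sterilant. Apply 25 µM from 48 to 72 hours after bleaching, wash onto seeded, drug-free plates, and add Day 1 males on Day 4. The evidence is limited, so first count viable offspring from mated mothers with and without the pulse. Measure those larvae too, since a drug effect on size would confound your maternal age comparison.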